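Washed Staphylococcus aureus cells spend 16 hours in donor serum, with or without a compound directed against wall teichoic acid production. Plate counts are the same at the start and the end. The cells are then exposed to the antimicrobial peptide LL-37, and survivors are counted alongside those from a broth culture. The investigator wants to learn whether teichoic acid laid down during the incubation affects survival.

Each cell ends with its starting polymer plus whatever accumulates despite treatment. Subtracting the broth value isolates that addition, so the unblocked fraction is (inhibitor − broth)/(serum − broth). Survival tests the hypothesis only when this approaches zero.

Broth potency cannot supply that fraction: targocil, acting on export, can permit accumulation in serum at 128 µg/ml. Compare it with the TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), which can prevent accumulation. Because supporting evidence is sparse, calculate the fraction yourself from equal-cell extracts, using both alcian blue native gels and enzymatic D-alanine measurements.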